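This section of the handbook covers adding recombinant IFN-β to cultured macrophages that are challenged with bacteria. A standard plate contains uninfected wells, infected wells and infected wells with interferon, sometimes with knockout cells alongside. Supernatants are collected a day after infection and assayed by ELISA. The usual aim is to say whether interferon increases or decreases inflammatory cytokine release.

Each reading reflects a day's secretion by cells whose response depends on what they met first. In mouse macrophages given M. tuberculosis, IFN-β near infection lowers IL-12p40 and TNF-α, but an 8–12 h head start raises them. Support for this is limited, so check it in your own system.

1. Add IFN-β 12, 8, 4, 2 and 0 h before a shared infection time, because a single schedule cannot reveal a reversal.
2. Keep washing and harvest identical, so that handling does not mimic priming.
3. Divide each treated value by its matched infection-only value, across independent experiments, to find where the ratio crosses one.
4. Confirm suppression at 0 h, since a reversal requires both directions in one experiment.
5. Assay IL-10, TNF-α and IL-1β too, because they behave differently. IL-10 rises even when p40 rises.
6. Compare fold changes with and without IL-10 signaling, since its removal lifts the baseline.
7. Interpret interferon receptor knockouts separately, because they can also make less p40.
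8. Measure p70 before claiming bioactive IL-12, as it can remain scarce.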